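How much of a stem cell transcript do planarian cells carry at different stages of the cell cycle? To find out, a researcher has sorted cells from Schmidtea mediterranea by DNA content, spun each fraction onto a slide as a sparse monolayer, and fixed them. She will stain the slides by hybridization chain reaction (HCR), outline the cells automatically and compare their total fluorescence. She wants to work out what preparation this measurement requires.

Start from how the signal forms. Probes reach a transcript and bind, some survive washing, and hairpins then assemble on them. Approximately,

measured intensity = background + transcript number × accessible fraction × probe retention × amplification gain × detection efficiency.

Comparing cells requires the last four factors to be similar among them. In an intact worm, reagents must cross layers of fixed tissue, so accessibility can fall with depth and buried cells look dim. That is when DEEP-Clear S1, applied for 30 minutes at 37°C after bleaching, is needed.

In a sparse monolayer, the thickness of overlying tissue is zero for every cell. The depth dependence drops out, and dissociated planarian cells label well without S1. The ordinary procedure therefore follows.

She should permeabilize routinely, hybridize and wash at 37°C, and amplify at room temperature. Processing all slides together keeps retention and gain alike, while fixed, unsaturated imaging settings keep detection alike. She can then subtract the background measured on no-probe slides from the same fractions and compare the remaining intensities as relative transcript levels.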